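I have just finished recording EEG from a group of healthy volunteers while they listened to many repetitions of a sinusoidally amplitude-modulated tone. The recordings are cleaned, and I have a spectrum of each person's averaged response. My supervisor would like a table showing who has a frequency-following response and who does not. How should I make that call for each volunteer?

Start by listing three frequencies: the carrier, and the carrier plus and minus the modulation rate. Your tone contains all three, and a healthy volunteer can respond detectably at one of those sidebands alone. Checking just the carrier would misclassify that person.

Discard any that land on mains harmonics, leaving K targets. Divide each target's power by the average across M surrounding noise bins, and test against F(2, 2M) at 0.05/K. Enter "present" whenever at least one passes, naming the frequency. Reserve "not detected" for volunteers who fail at every target.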